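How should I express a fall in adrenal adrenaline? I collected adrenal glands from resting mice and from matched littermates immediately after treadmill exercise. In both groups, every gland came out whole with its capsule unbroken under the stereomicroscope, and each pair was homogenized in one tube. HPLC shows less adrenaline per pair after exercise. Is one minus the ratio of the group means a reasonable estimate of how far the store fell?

Yes, that calculation suits your samples. Comparisons of organ content become misleading when the hormone is concentrated in a small region that gets left behind, particularly if one group is harder to dissect. Missing tissue then looks like secretion, and a reference spread through the whole organ gives little warning.

Adrenaline is concentrated in the medulla, but you recovered every gland whole inside its capsule. The medulla therefore went into the tube in both groups, and you have no need for a regional recovery marker or a trimming experiment.

Calculate percent depletion as 100 × [1 − (mean content after exercise / mean content at rest)]. Treat each mouse as one replicate, state that amounts are per pair of glands, and give a confidence interval that respects your littermate matching.

Describe the result as a net fall in stored adrenaline. Synthesis continues during exercise, so the fall need not equal the total secreted, but it does answer your question about the size of the store.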